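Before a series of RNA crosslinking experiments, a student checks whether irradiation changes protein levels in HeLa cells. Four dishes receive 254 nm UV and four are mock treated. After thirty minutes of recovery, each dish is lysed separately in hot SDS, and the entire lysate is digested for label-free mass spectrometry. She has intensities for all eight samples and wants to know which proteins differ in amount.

Separate processing becomes misleading when crosslinked RNA-protein complexes are collected from a Trizol interphase. More free protein is recovered there when complexes are present, so an unirradiated tube underestimates background. Claims of binding then call for isotope-labeled cells pooled before extraction, followed by an RNase-dependent gel shift.

This student digested the entire lysate. She collected no interphase and is asking only about abundance, so the ordinary comparison is appropriate.

Take logarithms of the intensities, normalize for loading, and check that replicates agree. Retain proteins measured in most dishes of both groups, and list separately those seen in only one group. For each retained protein, subtract the mean mock log intensity from the mean irradiated log intensity. Apply a moderated t-test with the dish as the unit of replication, and control the false discovery rate by the Benjamini-Hochberg procedure.

Report the fold changes and confidence intervals as differences in measured abundance after irradiation. The eight samples can be analyzed as they stand.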